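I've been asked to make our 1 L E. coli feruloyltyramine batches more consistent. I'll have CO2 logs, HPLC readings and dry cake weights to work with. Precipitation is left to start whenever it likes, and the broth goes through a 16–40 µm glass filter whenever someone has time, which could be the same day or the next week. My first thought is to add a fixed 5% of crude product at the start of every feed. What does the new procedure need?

A fixed seed dose would tidy the dissolved product curve by removing its spike, but what I need is a dependable cake. I should expect seeds to make clogging worse and leave the titer unchanged. They won't stop the early CO2 dip either. So I'll keep them out of the procedure.

The waiting time is what I should fix. Broth can filter badly after more than a couple of days at 4 °C, so I'll require filtration at harvest, once total product has plateaued and respiration is fading. I'll also specify ferulic acid at about 5 mM/h with 10% molar excess tyramine, and tell operators to feed through the dip, allowing about five hours for recovery. Each cake gets one or two washes with 30–50 mL of 2% HCl before drying.

There isn't much evidence behind the seed warning, so if a second reactor comes free I can harvest a seeded and an unseeded batch together and immediately time equal volumes through matching filters. I'd switch only if both ran well and seeding gave more product. Today I'll write the procedure as unseeded, with same-day filtration.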